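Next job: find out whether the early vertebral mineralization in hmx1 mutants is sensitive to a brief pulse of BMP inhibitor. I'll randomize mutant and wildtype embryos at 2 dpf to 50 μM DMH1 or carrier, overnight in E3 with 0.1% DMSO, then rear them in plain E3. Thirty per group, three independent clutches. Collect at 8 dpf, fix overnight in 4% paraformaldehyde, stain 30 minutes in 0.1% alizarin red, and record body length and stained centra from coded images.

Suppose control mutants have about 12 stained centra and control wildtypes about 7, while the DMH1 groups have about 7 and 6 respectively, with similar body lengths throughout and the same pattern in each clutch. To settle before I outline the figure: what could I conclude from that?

An embryo in this experiment spends one night in 0.1% DMSO, after its axis and somites have formed. The solvent could in principle disturb mineralization, but zebrafish generally tolerate that concentration well, and your carrier controls experience it too. To explain the result, it would have to remove five centra only when DMH1 was also present, and mainly in mutants, which is implausible.

During that night, DMH1 enters the tissues and inhibits type I BMP receptors. It is poorly water soluble, so 50 μM is a nominal dose, and some may linger in the yolk after transfer to plain E3. Inhibition could therefore extend into the following days, when the first centra mineralize. That limits how precisely you can name the sensitive window, but the treatment is still a brief exposure. The deposited mineral then persists through buffered fixation, so the stain records what each larva accumulated by 8 dpf.

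A treated larva might also simply develop more slowly. However, losing five of twelve centra would require a substantial delay, which should show up as shorter bodies and a clearer loss in wildtypes. Similar lengths and a wildtype change of only one centrum argue against that.

You could conclude that the early excess mineralization in hmx1 mutants is sensitive to a DMH1 pulse at 2 dpf and is largely suppressed at 8 dpf. Mutants lose about five centra (roughly 40%) against one in wildtypes (roughly 15%), narrowing the genotype gap from five to one. Build the figure around that genotype-by-treatment interaction, showing all four groups by clutch with body length alongside. The result supports a requirement for BMP signalling in the precocious mineralization, although it does not by itself show that signalling is elevated in mutants or that Hmx1 regulates the pathway directly.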